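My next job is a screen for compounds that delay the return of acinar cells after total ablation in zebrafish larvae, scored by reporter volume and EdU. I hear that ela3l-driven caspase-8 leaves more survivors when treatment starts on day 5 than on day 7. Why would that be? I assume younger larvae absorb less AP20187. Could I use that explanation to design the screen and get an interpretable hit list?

The difference itself is solid. Treatment on days 5–7 leaves about a twentieth of the acinar tissue, with proliferation resuming soon afterward, and treatment on days 7–9 leaves virtually none.

The reason is less settled than I assumed. Older larvae might absorb more drug, or carry more caspase-8 in each cell. More probably, the rapidly proliferating young pancreas contains immature cells that turn on the transgene only after washout. Raising the dose or extending the exposure does deepen ablation from a day 5 start, but that doesn't establish uptake as the cause.

I can design the screen without resolving this. With a sizeable remnant, a compound that merely slowed division of survivors could score as blocking regeneration from an emptied pancreas. The later window is already known to remove nearly all of that remnant.

I'll give 5 µM AP20187 from day 7 to day 9 and add the compounds at washout. Since proliferation picks up about six days later, I'll score on days 15 and 17.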